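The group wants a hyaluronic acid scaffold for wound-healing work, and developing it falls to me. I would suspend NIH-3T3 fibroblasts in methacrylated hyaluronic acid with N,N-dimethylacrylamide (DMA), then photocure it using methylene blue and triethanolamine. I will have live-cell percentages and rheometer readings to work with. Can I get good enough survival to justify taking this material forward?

If I only cured at room temperature, I might reject the polymer for damage done during processing. DMA is toxic to these fibroblasts. In gelatine methacryloyl, most of it is still free after a brief cure, and curing at 4 °C keeps more cells alive, about twice as many at 4% DMA. Slower uptake may be why.

My polymer is different, so the first batch should tell me which cold steps carry over. I'll use as little DMA as gives a usable gel, confirm that a cold-cured blank is intact after an hour at 37 °C, and add cells just before illumination.

One third of the batch will be cured and washed at 4 °C. Another will be cured at 4 °C and washed warm. The last will be cured at room temperature and washed warm. All timings will match, and each group goes on the rheometer, because chilling stiffens some gelatine-based inks.

Then I'll compare survival the next day. If both cold-cured groups do equally well and beat the third, I'll keep just the cold cure. If cold washing adds more, I'll keep both. If neither helps, I'll assess the material at room temperature.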